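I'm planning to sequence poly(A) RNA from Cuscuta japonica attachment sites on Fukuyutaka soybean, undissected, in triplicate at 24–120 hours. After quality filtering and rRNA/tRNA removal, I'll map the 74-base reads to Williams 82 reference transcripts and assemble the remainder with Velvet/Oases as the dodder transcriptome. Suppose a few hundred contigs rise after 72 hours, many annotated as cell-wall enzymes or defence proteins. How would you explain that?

Your remainder is everything that failed to match Williams 82 transcripts, and undissected tissue contains plenty of Fukuyutaka. Scattered SNPs should mostly map, but divergent genes, unannotated transcripts and missing splice forms will get assembled as "dodder". Even a small leak could yield hundreds of contigs, and defence and wall genes are just what an invaded host induces. Dodder makes wall enzymes too, so I'd suspect a mixture, with its growing share of the tissue also raising counts. Before explaining any biology, I'd compare the contigs against soybean and Cuscuta genomes, sequence uninfected Fukuyutaka and host-free dodder, and normalize within each species. Some of that rise is probably soybean responding.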